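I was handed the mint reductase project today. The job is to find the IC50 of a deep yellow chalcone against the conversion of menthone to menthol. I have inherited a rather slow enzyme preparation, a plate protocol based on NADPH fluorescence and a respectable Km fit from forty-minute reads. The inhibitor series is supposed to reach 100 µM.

That Km tells me little about inhibited wells. Their slopes will be tiny, and the chalcone probably dims NADPH. If blanks drop faster, I get negative rates, whatever calibration factor I apply.

I'll measure menthol itself. After confirming a single product and linear accumulation, I'll stop everything at one incubation time, add internal standard, extract and run GC-MS against menthol standards. Blanks should contain none. Percent of solvent control against dose gives my IC50.

Interference is unproven for this pair, so I'll also record fluorescence from those wells.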